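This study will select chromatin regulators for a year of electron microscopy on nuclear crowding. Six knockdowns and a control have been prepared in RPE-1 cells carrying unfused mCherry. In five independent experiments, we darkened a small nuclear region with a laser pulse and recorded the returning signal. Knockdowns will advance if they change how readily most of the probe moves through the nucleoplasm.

Selection will rest on the fast diffusion coefficient. Ranking by a single fitted coefficient could promote a knockdown that merely slows a few percent of the probe, because those molecules bleach disproportionately.

1. Diffusion and bleaching will be simulated within each measured nucleus, allowing no escape and including the true pulse length and wait before imaging. Bleach strength will match the first recorded profile, and normalisation will match the data.

2. Every condition will first receive a one-component least-squares fit, tail included.

3. Since reports of slow free fluorescent protein conflict, we will test for it here by averaging residuals across nuclei and examining the earliest frames.

4. A second pool will be retained only where it eliminates a repeatable misfit. Both pools will begin uniform before bleaching. Starting guesses of 50 µm²/s, 1 µm²/s and 5% slow will be varied.

5. Fast coefficients and pre-bleach, whole-nucleus slow fractions will be compared separately, bootstrapping over experiments.

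A knockdown that alters only the slow fraction will be recorded but will not advance.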